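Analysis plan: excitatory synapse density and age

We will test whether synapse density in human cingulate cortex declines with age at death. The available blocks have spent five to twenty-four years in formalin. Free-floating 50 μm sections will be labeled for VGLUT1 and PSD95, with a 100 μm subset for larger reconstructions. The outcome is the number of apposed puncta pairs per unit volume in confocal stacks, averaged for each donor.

**Preparation.** Counts will be valid only if labeling reaches the section interior. A single 72-hour incubation can leave deep synapses undetected, which could be misread as synapse loss. We will therefore replenish both primaries at 1:200 every 72 hours at 4 °C, provisionally using two rounds in total for 50 μm sections. The 100 μm subset will receive three, plus two two-hour applications of fresh secondary. Ultraviolet exposure for 18–24 hours will precede permeabilization and blocking, so that autofluorescence obscures fewer puncta. Retrieval and clearing will be omitted.

**Validation.** Because this approach has little quantitative backing, particularly at 100 μm, a pilot will assign neighboring sections to one, two or three rounds. It will include the longest-stored block and no-primary controls. Background-corrected depth profiles, acquired at matched settings, will help distinguish poor penetration (a midsection minimum) from optical attenuation (a steady decrease). We will select the lowest round count giving evenly distributed, punctate labeling and substitute any antibody that fails at three.

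**Model.** Only after validation will we regress donor density on age, adjusting for fixation duration.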